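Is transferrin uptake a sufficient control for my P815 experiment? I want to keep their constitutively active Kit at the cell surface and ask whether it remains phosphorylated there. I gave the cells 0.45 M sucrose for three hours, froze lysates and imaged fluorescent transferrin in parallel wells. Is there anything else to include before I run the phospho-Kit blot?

**Best answer:** Transferrin cannot tell you whether Kit survived. Blocking clathrin alone, as you did, appears to send Kit through a raft pathway that depletes it within three hours, so reduced phosphorylation could mislead you.

Repeat the incubation using 50 µM Pitstop 2 together with 1 µg/mL filipin, which blocks that pathway. Look for Kit at the plasma membrane and a loading-normalised mature band (about 160 kDa) as strong as the vehicle's. Reports are inconsistent, so run vehicle and each inhibitor separately alongside the pair to test this in your P815 stock.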